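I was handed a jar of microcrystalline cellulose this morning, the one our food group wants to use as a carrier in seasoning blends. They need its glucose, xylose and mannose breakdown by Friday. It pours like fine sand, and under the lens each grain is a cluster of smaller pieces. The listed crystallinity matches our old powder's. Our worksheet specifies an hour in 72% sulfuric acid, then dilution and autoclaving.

Those clusters could outlast the hour whatever their crystallinity, leaving my glucose low. I'll ball-mill, dry, and swell for four hours at room temperature, which shouldn't noticeably cost xylose or mannose. That timing is only lightly supported, so I'll run one-hour tubes and an easily hydrolysed powder alongside. Extra glucose with steady minor sugars will tell me the hour was inadequate. I'll total the recovery-corrected anhydro sugars against dry weight, because normalising would conceal the loss. If several percent is still missing, I'll check lignin and extractives and report it.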